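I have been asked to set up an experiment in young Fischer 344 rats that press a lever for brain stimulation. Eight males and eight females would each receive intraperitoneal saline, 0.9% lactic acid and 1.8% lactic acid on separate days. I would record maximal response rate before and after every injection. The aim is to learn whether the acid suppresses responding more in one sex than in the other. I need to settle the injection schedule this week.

Should each sex get its own concentration? That can help in analgesic testing, because 1.8% lowers maximal rate in females of this strain but not in males, leaving a drug nothing to restore in the males. My question, though, is about sensitivity to the acid itself. Adjusting concentrations until the effects matched would erase the difference I am supposed to measure. Results differ between labs, and this design will check the pattern in our rats. I will give both sexes the same tolerable concentrations as planned and compare their drops from baseline.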